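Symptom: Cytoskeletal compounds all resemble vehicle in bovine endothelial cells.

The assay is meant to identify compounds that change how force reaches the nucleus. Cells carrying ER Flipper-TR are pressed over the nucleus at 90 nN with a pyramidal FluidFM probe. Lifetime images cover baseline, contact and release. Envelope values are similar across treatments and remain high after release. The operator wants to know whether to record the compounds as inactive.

After deep indentation with a pyramid, envelope and ER lifetimes tend to rise again as the probe withdraws, probably because its departure is another mechanical insult. High release values may therefore reflect new stress. Pyramids can also mask cytoskeletal effects, so these data do not establish inactivity.

Diagnosis: In every cell, subtract the closing contact lifetime from the opening release lifetime, separately for envelope, ER and contact site. Sluggish recovery would give zero or a small negative number. A positive number suggests withdrawal stress if it is larger than both the drift in unprobed cells and the creep in cells pressed for the same overall time. Leave that rise out of relaxation fits.

Correction: Repeat compounds and vehicle using a sharpened cylinder of comparable stiffness, with a 1 µm aperture and 50° bevel. Its load is more local, and lifetime should hold steady or ease on release. Standardize the hold and retraction speed.

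Limits: This behavior is known from one human line only. Confirm it in your endothelial cells with a known actin disruptor before rescreening.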